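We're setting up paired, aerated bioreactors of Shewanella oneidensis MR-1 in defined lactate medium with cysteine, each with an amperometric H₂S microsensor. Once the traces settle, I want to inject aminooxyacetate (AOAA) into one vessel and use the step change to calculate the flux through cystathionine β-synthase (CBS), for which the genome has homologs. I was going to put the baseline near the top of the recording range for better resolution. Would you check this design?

Leave room on the recording range for the trace to climb. In aerobic LB cultures of MR-1 at 30°C, 50 μM AOAA raises H₂S release, and so does deletion of cysK. The effect isn't established in lactate-fed reactors, so prepare for a step in either direction. Your present setting could clip a real increase.

Drop the flux calculation as well. The sensor sees what remains after consumption and other losses, and this organism's CBS homologs are annotated as cysteine synthases, which normally take sulfide up into cysteine. A step change cannot be assigned to one enzyme.

Start with 50 μM AOAA in one vessel and solvent in the other, matching pH and aeration. Compare unsaturated readings per unit of cell density, then repeat with fresh cultures. If the trace reproducibly climbs, one useful follow-up is to run wild type, a cysK deletion and its complement. A higher mutant signal that returns on complementation means cysK limits net release in your reactors.

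Widen the range before the first injection, and report the step as a change in net H₂S.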